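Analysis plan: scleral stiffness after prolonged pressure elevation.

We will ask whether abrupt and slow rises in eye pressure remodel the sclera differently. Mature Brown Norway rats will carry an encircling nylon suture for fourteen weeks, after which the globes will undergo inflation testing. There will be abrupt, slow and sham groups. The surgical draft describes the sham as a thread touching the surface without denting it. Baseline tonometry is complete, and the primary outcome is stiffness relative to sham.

The drafted sham leaves a thread lying against the eye for fourteen weeks, which is also how slow hypertension is induced. Pressure starts normal but can double within three to five weeks, even in mature eyes. Perhaps half of such controls could be affected, masking any remodelling. We will therefore proceed as follows.

1. All groups will receive 8-0 nylon through five or six subconjunctival anchors, 1.5 mm behind the limbus, closed with a slipknot and three simple throws.

2. Sham loops will be very loose, with open space visible between the exposed thread and conjunctiva after the final throw. Any lying flat will be replaced, however easily forceps pass.

3. Slow-group loops will lie flat without constriction. Abrupt-group loops will be tightened until forceps no longer pass easily.

4. Because the evidence comes from a few Long-Evans rats and defines no gap size, we will first photograph pilot shams and track them for at least five weeks. Those remaining normotensive will serve as templates.

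5. A reading at two minutes should show roughly 45 mmHg in tight eyes. It cannot separate the other groups, so all animals will be measured weekly, awake and at a fixed hour, until collection.

6. Shams will qualify if at least 80% of readings are below 20 mmHg. Slow-group eyes will qualify if at least 80% from week five are 20 or higher. We will check this cutoff against baselines before surgery, plot each eye's course, and report all exclusions.

7. Sample size will be counted in animals, since fellow eyes tend to respond alike. Spares will cover loose loops that raise pressure and flat loops that do not.

8. Each hypertensive group will be compared with shams separately, since their tissue responses can differ. Any vision testing will use both sham and baseline comparisons, because loose loops can also reduce acuity.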